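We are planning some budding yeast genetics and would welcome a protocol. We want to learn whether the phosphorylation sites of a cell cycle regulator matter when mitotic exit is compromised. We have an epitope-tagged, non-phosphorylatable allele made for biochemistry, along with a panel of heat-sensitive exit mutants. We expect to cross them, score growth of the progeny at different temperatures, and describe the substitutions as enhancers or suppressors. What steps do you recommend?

A quick cross could label your substitutions as enhancers when they actually suppress, because it also tests the tag and whatever else that stock carries. In W303, untagged net1-6cdk suppresses several mitotic exit mutants, while a C-terminally tagged form is briefly reported to worsen two of them. The tag is one possible cause, alone or with the substitutions, and an unrecognized strain difference is another. Whether other genes, tags or backgrounds behave this way isn't established, so test yours as follows.

1. Make an allele with only the intended substitutions, at the native locus and in the background of your panel. This step matters most. Scarless replacement by delitto perfetto works, followed by sequencing.

2. Confirm the allele's expected phenotype. For net1-6cdk, that is Cdc14 release delayed by about 10–12 minutes in synchronized cells at 25°C. Tagged versions also block early release, so passing such a test doesn't make a tag harmless in crosses.

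3. Cross the new allele to each mutant. If you use mob1-77 in W303, remove that background's dominant suppressor, which can come from either parent and imitate rescue. Backcrossing in the non-suppressing allele at least five times works.

4. Grow cultures at 23°C and spot tenfold dilutions, with doubles next to singles. Choose temperatures at which you could see both improvement and deterioration.

5. Put the tagged doubles on those same plates, in the same background. Matching behaviour means the tag isn't deciding that interaction. If they differ, add a tagged wild type and independent isolates to distinguish the causes.

6. Include enhancement controls. Both slk19Δ and spo12Δ worsen cdc15-2 and dbf2-2, but neither can replace your phosphosite allele, and any of these mutations may have effects beyond early Cdc14 release.

Describe the substitutions as enhancers or suppressors according to what the untagged allele does.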